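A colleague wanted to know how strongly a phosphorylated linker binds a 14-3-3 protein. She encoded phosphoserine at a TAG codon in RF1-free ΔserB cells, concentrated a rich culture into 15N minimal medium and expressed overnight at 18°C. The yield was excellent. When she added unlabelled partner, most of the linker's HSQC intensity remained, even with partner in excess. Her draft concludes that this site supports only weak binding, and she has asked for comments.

The affinity claim should wait until the linker's phosphate content is known. A small phosphorylated population binding tightly could also leave most of the signal untouched. That is plausible here, because cells without RF1 let near-cognate tRNAs read TAG, and her growth procedure can leave only about a tenth of the product phosphorylated while the yield stays high.

She should run the sample next to unmodified linker on a Phos-tag gel and divide the shifted intensity by the total of both bands. Mass spectrometry can distinguish serine left by dephosphorylation, 80 Da below the intended mass, from a misread residue such as glutamine.

If the fraction is low, the remedy is a new preparation. She should inoculate complete labelled medium at 1:100, leave the cells unconcentrated, induce at an OD600 of 0.6–0.8 and express at 37°C, or as low as 25°C if solubility demands. Few sites have been characterised, so the new batch needs the same checks. Some 10–20% will probably remain unmodified, and ion exchange may remove it before she repeats the titration.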